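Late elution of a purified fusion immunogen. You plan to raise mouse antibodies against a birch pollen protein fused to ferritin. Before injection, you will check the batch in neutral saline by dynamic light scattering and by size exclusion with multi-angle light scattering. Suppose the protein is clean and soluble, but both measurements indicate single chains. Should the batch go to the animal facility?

Assessment. Check which assembly partner the construct uses. With short self-assembling peptides, a monomeric profile is insufficient reason for rejection. A β-annulus peptide on one viral receptor-binding domain gives that profile and still makes the antigen substantially more immunogenic in mice.

This construct uses ferritin, which normally forms a stable cage of 24 subunits. Neutral saline does not take that cage apart, so single chains signal a fault in the construct or its preparation. The ordinary reading of the result is correct, and no animals are needed to confirm it.

Action.

1. Set the batch aside as failed.
2. Verify the expression construct, and check the protein's intact mass for truncation or cleavage.
3. Review the purification record for denaturants or extremes of pH.
4. Correct any fault you find and prepare fresh protein. If it still does not assemble, revisit the linker and the position of the antigen.
5. Repeat both measurements under native conditions, and send a batch for immunization only when it shows the expected cage.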